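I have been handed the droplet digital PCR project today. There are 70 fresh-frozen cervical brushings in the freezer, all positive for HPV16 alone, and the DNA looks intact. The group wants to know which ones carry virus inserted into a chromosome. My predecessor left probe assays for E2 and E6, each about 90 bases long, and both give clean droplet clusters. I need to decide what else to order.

Droplets count precisely, but a break outside those 90 bases leaves my E2 count unchanged. I could miss roughly a quarter of integrations.

I need amplicons that span wherever the circle opens. I'll order five of 1–2 kb, covering E1, E2, E4/E5, L2 and L1 with minimal gaps, plus an equally long E6/E7 reference. I'll divide each count by the reference and keep the smallest ratio, provisionally calling integration at 0.9 or below.

Long products may amplify poorly in droplets, so I'll first check separation and that cutoff on intact controls.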